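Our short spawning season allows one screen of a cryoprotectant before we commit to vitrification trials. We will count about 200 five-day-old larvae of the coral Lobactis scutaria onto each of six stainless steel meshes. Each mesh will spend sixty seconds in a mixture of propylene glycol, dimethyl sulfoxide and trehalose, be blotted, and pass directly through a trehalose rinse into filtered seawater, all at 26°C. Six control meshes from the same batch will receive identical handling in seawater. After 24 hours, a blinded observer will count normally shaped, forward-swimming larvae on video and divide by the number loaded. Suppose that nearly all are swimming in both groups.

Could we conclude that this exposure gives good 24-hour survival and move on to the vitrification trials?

Nearly all swimming is a demanding result when the denominator is the number loaded. Dead coral larvae can disintegrate within hours, so counting only those recovered could hide heavy losses. Here, though, if 60 of 200 dissolved or stayed stuck to the mesh, the score could not exceed 70 percent. Losses count against the treatment, and miscounting by five or ten larvae shifts the result by only a few points.

I next wonder whether the larvae could look healthy because seawater clinging to them diluted the mixture. Taking each larva as roughly 0.1 to 0.2 millimetres across, 200 occupy under a microlitre. Even ten microlitres of carried water would dilute a one-millilitre bath by just one percent. Small solutes cross a 0.1 millimetre water film in around ten seconds, comfortably within the sixty allowed. Penetration into the tissue may be less complete, but that bears on protection from ice, which the vitrification trials will test.

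Could injured larvae still pass as swimmers? Osmotic shrinkage and swelling act over seconds to minutes, and the observation comes a full day later, ample time for badly ruptured tissue to lose its shape or break apart. Fragments can keep spinning on their cilia, but requiring normal shape and forward movement should exclude them. Later effects on settlement remain possible, although they lie outside a claim about 24 hours.

That leaves sampling. With 1,200 larvae per group, survival of 95 percent has a counting uncertainty of a little over one percentage point. Larvae sharing a mesh are not fully independent, but even tripling that margin leaves survival above 90 percent, and six meshes would expose erratic handling. Another batch might differ somewhat, yet this screen only needs to justify the next experiment.

Yes, I am confident that this outcome would show good 24-hour survival after this exposure and rinse in these larvae. Move on to the vitrification trials as planned.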